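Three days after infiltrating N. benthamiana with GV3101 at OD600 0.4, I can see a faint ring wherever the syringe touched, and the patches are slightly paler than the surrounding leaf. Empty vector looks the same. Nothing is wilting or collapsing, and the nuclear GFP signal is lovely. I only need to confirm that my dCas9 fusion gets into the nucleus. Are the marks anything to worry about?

No, those marks are normal. The rings are slight bruising from the syringe, and mild paling is the usual response to GV3101. Since the empty vector looks the same and nothing is collapsing, there's no sign that your fusion is toxic.

Go ahead and collect your images today or tomorrow, while expression is good.

- Image a few millimetres away from the rings, because wounded cells autofluoresce.
- Take an empty vector image at identical settings to show the background.
- For a figure, add DAPI or a red nuclear marker. Free GFP makes a useful comparison, as it appears in both nucleus and cytoplasm.

If you also see much cytoplasmic signal, an anti-GFP western will tell you whether the tag is being cleaved off. Otherwise, crisp nuclear fluorescence in a few independent leaves answers your question.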